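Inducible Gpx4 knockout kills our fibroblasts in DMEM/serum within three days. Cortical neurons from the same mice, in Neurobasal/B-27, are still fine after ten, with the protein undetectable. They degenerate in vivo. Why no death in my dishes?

Your B-27 is almost certainly protecting them. It contains tocopherol and tocopherol acetate, and vitamin E can substitute for GPX4 by stopping lipid peroxidation. Ordinary serum medium supplies much less, so the fibroblasts undergo ferroptosis.

Establish the neurons as usual, induce deletion, then rinse gently and switch fully to B-27 Minus Antioxidants. Compare complete B-27, antioxidant-free medium, and antioxidant-free medium with either 1 µM ferrostatin-1 or 10 µM alpha-tocopherol. Run inducer-treated, Cre-negative neurons in each, since withdrawal alone can be toxic. I'd expect death within several days, but watch for at least a week because vitamin E lingers in membranes. Knockout-specific death that ferrostatin prevents settles it, and C11-BODIPY oxidation should give you an earlier signal.

If they still survive, they may be short of oxidizable lipid or iron, as cultured neurons receive little of the long-chain polyunsaturated fat found in brain. Titrate arachidonic acid or DHA at around 5 to 20 µM on BSA, then try adding iron, keeping the same controls. Only after that would I pursue activity or glial inflammation as the missing trigger, using BrainPhys or cocultures.

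The protection is handy, too: you can grow healthy GPX4-null neurons in complete B-27 and start degeneration when you choose by withdrawing the antioxidants.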